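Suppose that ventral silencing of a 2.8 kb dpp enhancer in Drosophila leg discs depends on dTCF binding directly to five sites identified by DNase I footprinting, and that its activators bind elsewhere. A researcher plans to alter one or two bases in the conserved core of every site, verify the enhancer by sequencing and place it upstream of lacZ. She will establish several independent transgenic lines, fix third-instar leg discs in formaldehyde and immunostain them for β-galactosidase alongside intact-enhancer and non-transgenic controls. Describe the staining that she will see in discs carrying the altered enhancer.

dTCF recognizes a short sequence through its HMG domain, which fits into the minor groove and bends the DNA. This depends closely on the conserved core bases. Could changing only one or two leave enough binding to maintain silencing? That would be plausible for changes in the flanks, or if some sites were left intact, but core substitutions generally cut affinity sharply, and she is altering all five sites. Any remaining binding is unlikely to sustain repression. The activators bind elsewhere, so their input is preserved.

She will therefore see β-galactosidase in a stripe just anterior to the anterior–posterior compartment boundary, running through both the dorsal and ventral halves of the disc. The dorsal stripe will remain, and ventral staining will rise towards the dorsal level. The rest of the disc will stay largely unstained, because the enhancer still needs its activators. Independent lines should share this pattern while varying in brightness. Intact-enhancer discs will show a strong dorsal stripe with little ventral signal, and non-transgenic discs only background.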